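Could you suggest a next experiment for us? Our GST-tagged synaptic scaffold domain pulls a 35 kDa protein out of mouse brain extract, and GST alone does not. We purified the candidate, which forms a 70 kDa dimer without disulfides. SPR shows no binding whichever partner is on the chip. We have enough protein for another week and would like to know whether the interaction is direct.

Most people would first raise the analyte concentration. That is unlikely to help if your scaffold binds where the subunits meet. Extract can contain free subunits, while concentrated pure protein is mostly paired, hiding that site in either orientation.

Make monomers on the chip instead. Amine-couple the candidate with light activation at low density, so most dimers attach through one subunit, and note the immobilized response. Confirm the negative with 0.05–25 µM bait, avoiding acid regeneration. Then apply 10 mM glycine, pH 3, for 30–60 seconds and return to running buffer. Move toward pH 2 only as needed.

The essential check is that the immobilized response settles at half its original value. Once it does, repeat the bait series. Also confirm that GST alone does not bind and that your bait ignores an unrelated acid-treated protein.

Keep the hit if binding is specific and rises with concentration. Drop it if the halved surface is also negative. Without halving, the question remains open. This approach rests on one protein pair, so I cannot give you odds.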